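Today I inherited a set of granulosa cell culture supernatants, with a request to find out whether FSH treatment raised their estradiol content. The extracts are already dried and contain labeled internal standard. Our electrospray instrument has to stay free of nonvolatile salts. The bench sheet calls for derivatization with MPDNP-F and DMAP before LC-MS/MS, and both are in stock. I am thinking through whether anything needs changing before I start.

Seeing DMAP makes me check what it is paired with. It falls short when estradiol reacts with a sulfonyl chloride, giving under half the carbonate yield with pyridine-3-sulfonyl chloride and roughly two thirds with dansyl chloride. For those reagents I would pick quinuclidine in acetonitrile, which keeps pace with the buffer.

MPDNP-F, however, is an activated aryl fluoride, and DMAP promotes its reaction with estradiol. No sulfonylation is involved, so I have no reason to change bases. I will follow the sheet as written, with the usual calibrators, blanks and controls.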